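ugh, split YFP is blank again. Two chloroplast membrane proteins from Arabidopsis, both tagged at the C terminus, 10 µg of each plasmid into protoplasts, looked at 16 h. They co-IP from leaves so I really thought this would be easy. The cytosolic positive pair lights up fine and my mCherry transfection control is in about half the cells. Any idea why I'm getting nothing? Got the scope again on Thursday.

My best bet is that the two YFP halves are on opposite sides of a membrane. Proteins can co-IP perfectly well while one C terminus faces the stroma and the other faces the lumen or intermembrane space. Check the known or predicted topologies, then move the tag to a stromal end or loop. Any N-terminal tag must go after the transit peptide cleavage site.

Next likeliest is that one fusion isn't accumulating or being imported, which your cytosolic pair and mCherry don't test. Blot transfected cells for both fusions, using their epitope tags or a polyclonal anti-GFP that recognizes both halves, and look for the mature sizes. If one is weak, try more of that plasmid and look at 24 hours too.

Otherwise, the tags may be too far apart, particularly if a third protein bridges the pair. Swapping the halves and lengthening the linkers can help.

For Thursday, I'd run each protein as a full YFP fusion if you have those, plus a known chloroplast BiFC pair. If either is a thylakoid protein and you incubate in the dark, put half the cells under growth lights overnight. Darkness can leave an imported thylakoid protein in the stroma, which might keep your pair apart. If you can get stroma-targeted complementary halves, test each protein against them too, since signal suggests an accessible stromal tag. Save cells for the blot.

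If both proteins are present and correctly oriented but still blank, try FRET-FLIM or rely on reciprocal co-IP. Negative BiFC doesn't overturn your result.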